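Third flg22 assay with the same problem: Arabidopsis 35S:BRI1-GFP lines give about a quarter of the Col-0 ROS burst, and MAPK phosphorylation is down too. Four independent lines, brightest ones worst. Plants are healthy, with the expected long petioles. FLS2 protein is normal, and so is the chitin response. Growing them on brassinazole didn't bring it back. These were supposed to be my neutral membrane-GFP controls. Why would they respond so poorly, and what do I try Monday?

The likeliest explanation is that excess BRI1 is tying up BAK1, the co-receptor it shares with FLS2. Chitin signalling through CERK1 doesn't need BAK1, so this fits the selective defect, normal FLS2 and dependence on GFP brightness. Increased brassinosteroid signalling can also suppress immunity through BZR1, but the normal chitin response and lack of brassinazole rescue argue against that. One caveat is that BRI1 binding to BAK1 is normally promoted by hormone, so either overexpression is driving the association or some hormone remained. Check that brassinazole actually shortened the petioles or shifted BES1 towards its phosphorylated form.

On Monday, cut discs from Col-0 and your weakest and brightest lines, about 12 per treatment, and float them on water overnight. Measure ROS with 100 nM flg22, 100 nM elf18, 1 µM AtPep1 and your usual chitin, including bak1-4 if you have it. Reduced elf18 and Pep1 responses would support a shared co-receptor shortage, although elf18 may be less affected because its receptor uses other SERKs more readily. Blot for BAK1 the same day, since reduced abundance is the main alternative to sequestration. If only flg22 is affected, also check that FLS2 is reaching the plasma membrane.

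The more direct test is to immunoprecipitate FLS2 from seedlings with and without ten minutes of 1 µM flg22, then probe for BAK1. Sequestration predicts less recruitment despite normal input, with BAK1 turning up in a parallel GFP pull-down. Modestly raising BAK1 should then rescue the response. Use an untagged, native-promoter construct, because C-terminal tags impair its immune function and strong overexpression can cause cell death. Put it into Col-0 too, so you can tell rescue from a general boost to the burst. If recruitment is normal, revisit brassinosteroid signalling with verified brassinazole treatment.

Either way, these lines aren't neutral controls. Request a membrane marker such as GFP-LTI6b now, check its accession background, and confirm that its flg22 burst matches Col-0 before relying on it.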